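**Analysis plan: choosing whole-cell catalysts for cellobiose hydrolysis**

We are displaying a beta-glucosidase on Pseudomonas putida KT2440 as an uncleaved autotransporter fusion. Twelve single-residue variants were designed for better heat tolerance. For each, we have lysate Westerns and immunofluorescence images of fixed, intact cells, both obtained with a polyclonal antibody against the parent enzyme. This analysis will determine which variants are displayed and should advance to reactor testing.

Variants that stain will be classified as displayed. Variants with a normal band but no staining will be listed as "not detected by this antibody" and retained. Discarding them could lose working catalysts, because one substitution may conceal the epitopes available on the folded enzyme without affecting export or detection after denaturation. Evidence for this effect is sparse, so we will test each case directly.

The primary test will be proteinase K treatment of unfixed cells, initially at 20 µg/mL, 10^9 cells/mL and 37°C. We will select a duration that removes the parent enzyme while sparing a protease-sensitive periplasmic marker, then stop digestion and blot against untreated samples. The second test will be surface staining for a distant FLAG tag, with expression checks and untagged and export-defective controls in the same strain.

Exposure in either test, preferably both, will count as display. Failed export will require both to be negative, with digestion confirmed after permeabilization. Contradictory findings will be reported as unresolved. Supernatants will not be scored, because this fusion stays attached.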